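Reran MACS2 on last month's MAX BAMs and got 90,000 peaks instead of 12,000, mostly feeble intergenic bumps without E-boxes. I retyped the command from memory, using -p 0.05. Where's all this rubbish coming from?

It's almost certainly coming from -p 0.05. That sets an uncorrected p-value cutoff, whereas you probably used -q 0.05, the default FDR threshold. Across a whole genome, the uncorrected cutoff lets through thousands of background bumps.

Open last month's _peaks.xls file, whose header records the exact command, and rerun that under a new output name. If it's gone, replace -p 0.05 with -q 0.05, or try -q 0.01 if the count stays high. Remove -p entirely, because it overrides -q.

You should get about 12,000 peaks again, with E-boxes near the strong summits. If not, check that you included the input with -c and matched the genome size, format and duplicate settings. Save the working command in a script.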